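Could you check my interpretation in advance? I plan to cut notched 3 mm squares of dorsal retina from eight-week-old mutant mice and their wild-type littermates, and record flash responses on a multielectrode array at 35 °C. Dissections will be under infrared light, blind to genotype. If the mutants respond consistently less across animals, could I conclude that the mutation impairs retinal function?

You will be cutting live tissue shortly before judging its performance, and a reaction to injury can masquerade as poor function. For that to spread beyond the edge, however, the tissue must readily propagate the disturbance. Chick retina does. Corners tend to launch spreading depression there, a wave that suppresses responses across the piece, which is why chick pieces are cut rounded and clear of folds.

Your animals are mice, whose retina normally tolerates squares and notches. Keep your shape, use the notch to orient each piece, and compare genotypes with the animal as the replicate. A consistent deficit would support your conclusion.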